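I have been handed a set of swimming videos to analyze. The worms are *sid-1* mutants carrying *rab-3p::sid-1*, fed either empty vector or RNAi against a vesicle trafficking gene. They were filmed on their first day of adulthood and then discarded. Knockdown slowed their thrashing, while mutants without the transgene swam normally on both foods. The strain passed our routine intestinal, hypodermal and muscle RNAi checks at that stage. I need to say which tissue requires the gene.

The promoter gives me a moment's pause, because *rab-3* transgenes can begin expressing in the intestine around adult day 5. If these were survival curves or videos of old worms, I would have to allow for neurons, gut or both until I had verified specificity in aged animals. But filming ended on day 1, when the strain behaves as intended, and later expression cannot alter an earlier measurement. I will compare thrashing rates as usual and report that young adults need this gene in neurons to swim normally.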